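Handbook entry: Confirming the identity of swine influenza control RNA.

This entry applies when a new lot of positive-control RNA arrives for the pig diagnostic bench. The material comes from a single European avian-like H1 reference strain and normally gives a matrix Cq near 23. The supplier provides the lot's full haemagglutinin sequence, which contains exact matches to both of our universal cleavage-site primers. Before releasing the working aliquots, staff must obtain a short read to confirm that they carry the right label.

Use the universal pair as usual. Such primers can fail on European swine field samples, even at high load, when the lineages present differ from the avian viruses used to validate them. Those samples call for pooled lineage-specific pairs. Here there is one known template and both binding sites match, so a redesign would add nothing.

1. Thaw one aliquot on ice and check its matrix Cq, because this shows whether enough RNA survived shipping.
2. Run the standard one-step RT-PCR with the universal pair. Keep the established cycling conditions so that lots remain comparable.
3. Include the previous lot and a no-template control, which reveal reagent failure and contamination respectively.
4. Gel-purify the band of the expected size, because leftover primers and side products spoil reads.
5. Sequence both strands and compare them with the supplier's sequence. Trim off the primer regions first, since these reflect the oligonucleotides used.
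6. Release the lot if the sequences agree and the controls pass. Otherwise, hold it and check for a handling error or mix-up.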